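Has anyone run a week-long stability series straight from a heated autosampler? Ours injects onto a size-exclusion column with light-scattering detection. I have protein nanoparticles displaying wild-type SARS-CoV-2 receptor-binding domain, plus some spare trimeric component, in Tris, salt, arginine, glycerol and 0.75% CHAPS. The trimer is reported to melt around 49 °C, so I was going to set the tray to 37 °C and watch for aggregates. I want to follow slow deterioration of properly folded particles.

The tray setting matters most, and I would make it 25 °C. Your 49 °C figure is for detergent-free trimer. In 0.75% CHAPS the domain melts at about 37 °C, so expect roughly half to be unfolded once the vials warm up. Even a mild detergent can encourage unfolding, probably by binding the hydrophobic surfaces it exposes.

Here is how I would set up the run.

1. Check that any Tm you rely on matches your construct and detergent concentration. The trimer is a useful guide, but scan the assembled particles too if you can.

2. Measure tryptophan fluorescence between 20 and 95 °C in the vial buffer, with a control lacking detergent. For each spectrum, calculate the barycentric mean wavelength, Σ(wavelength × intensity)/Σ(intensity). Note where it leaves baseline, and take Tm at the steepest part of the first transition.

3. Set the tray below that onset, starting 10–12 °C under Tm. A two-state estimate of the unfolded fraction is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin and R = 8.314 J/mol/K. With an illustrative ΔH of 300,000 J/mol, a five-degree margin leaves about 13% unfolded and a ten-degree margin about 2%.

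4. If no scan is possible, stay at 25 °C, where these particles should last for weeks. Do not assume that 28–34 °C is safe, since evidence for that range is lacking.

5. Withdraw material on days 0, 1, 3 and 7 and compare receptor binding with a −70 °C aliquot. A quick decline suggests an overly warm tray. Unchanged binding is not conclusive, because domains can refold before the assay.

6. Treat the chromatograms as information about assembly and aggregation. Particles can lose binding well before they visibly aggregate.

The 12 °C difference may partly reflect pH or salt, which your matched control will help settle. Findings for other proteins are mixed, with both increases and decreases, so measure again for a different protein or detergent.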